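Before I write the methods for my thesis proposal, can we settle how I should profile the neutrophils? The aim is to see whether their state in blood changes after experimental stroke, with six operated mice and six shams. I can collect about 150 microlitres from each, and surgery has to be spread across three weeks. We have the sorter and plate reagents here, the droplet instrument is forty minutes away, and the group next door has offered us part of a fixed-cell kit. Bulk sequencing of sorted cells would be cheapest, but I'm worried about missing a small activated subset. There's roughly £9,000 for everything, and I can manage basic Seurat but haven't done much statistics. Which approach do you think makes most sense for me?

I'd use the fixed-cell kit, provided it passes a pilot. Immediate fixation preserves fragile neutrophils, lets you process three weeks of samples together, and gives enough cells for a small subset. A 2% population means about 40 cells out of 2,000, but only six from a typical plate.

1. Confirm that the kit suits mouse cells, twelve samples and low inputs, since each bleed may yield only tens of thousands of neutrophils.
2. Pilot two 150 microlitre bleeds, including storage. Remove red cells, use RNase inhibitor and fix within an hour or so, aiming to recover 1,000 to 2,000 neutrophil profiles each. Enrich by negative selection if numbers allow.
3. Operate on strokes and shams each surgery day, bleeding at a fixed interval and time of day.
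4. Keep 25 microlitres for flow counts with Ly6G, CD11b, CD62L and CXCR2.
5. Cluster in Seurat with a permissive floor of about 200 genes. Use edgeR on counts summed per mouse and propeller for proportions, since your sample size is six per group.

Get quotes, provisionally allowing £1,500 for the pilot, £4,500 for libraries and sequencing, and £3,000 for animals and flow.

If recovery is poor, index-sort one or two plates per mouse and freeze them for processing together. That avoids transporting live neutrophils, while bulk only makes sense if you drop the subset question.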